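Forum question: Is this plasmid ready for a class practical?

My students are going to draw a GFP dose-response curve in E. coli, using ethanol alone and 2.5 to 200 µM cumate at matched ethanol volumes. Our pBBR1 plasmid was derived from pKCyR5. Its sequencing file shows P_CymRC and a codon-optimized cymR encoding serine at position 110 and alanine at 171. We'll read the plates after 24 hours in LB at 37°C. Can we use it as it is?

Best answer: Judging by the parent plasmid's name would wrongly send you off to rebuild a suitable construct. Raised background and a cramped titration range arise when the repressor carries the evolved S110G and A171V substitutions, as it does in pKCyR5. Yours has serine and alanine at those positions, together with P_CymRC and the codon-optimized gene. That is already the combination to use for low background and graded induction. Run the practical as planned, and have the students plot (fluorescence − blank fluorescence)/(OD600 − blank OD600) against cumate concentration.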